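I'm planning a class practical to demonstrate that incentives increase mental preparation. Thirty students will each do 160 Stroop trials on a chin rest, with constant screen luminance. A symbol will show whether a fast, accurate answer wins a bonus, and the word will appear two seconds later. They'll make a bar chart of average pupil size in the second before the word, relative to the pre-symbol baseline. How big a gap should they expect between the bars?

Those bars record how far a signal has travelled by a deadline. Distance is a poor guide to the strength of a push if the push comes late and the thing pushed is slow to respond, because most of the movement still lies ahead.

Your students will soon learn when the word is due, and will probably gather their effort just in time for it. With the pupil's delay added, much of your averaging window may pass before the conditions begin to separate. I can't give you a number, and simpler tasks do sometimes yield size effects, but be ready for a small gap or none. The class could go home believing that incentives leave preparation untouched.

They have a better chance of seeing the effect in how fast the pupil is widening. Have each student average the cleaned traces by condition and apply the spreadsheet's slope function, with time in seconds, from about 700 ms before the word until 300 ms after. Running past onset is acceptable because cognitive responses to the word take roughly 400 ms to appear. The start may need adjusting, so choose it in advance from the final rise in a pilot trace with both conditions combined. Then have them chart the slopes, where the bonus bar should be the taller.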